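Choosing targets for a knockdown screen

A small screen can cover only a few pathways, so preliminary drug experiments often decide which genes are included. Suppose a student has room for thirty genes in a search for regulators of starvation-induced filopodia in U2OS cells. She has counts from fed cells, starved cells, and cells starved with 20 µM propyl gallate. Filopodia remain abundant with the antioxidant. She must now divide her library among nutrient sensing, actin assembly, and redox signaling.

A library that omitted redox genes could miss the pathway responsible. Propyl gallate enhances this response, probably by mimicking superoxide dismutase and supplying extracellular H₂O₂, the actual signal. Before choosing genes, the student should starve cells for two hours with and without 60 µg/mL catalase, give fed cells 0.2 mM H₂O₂, and combine catalase with propyl gallate during starvation. Redox genes belong in the screen if catalase suppresses induction and peroxide reproduces it, especially if catalase also cancels the enhancement. The existing evidence is narrow, so her own counts should decide.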